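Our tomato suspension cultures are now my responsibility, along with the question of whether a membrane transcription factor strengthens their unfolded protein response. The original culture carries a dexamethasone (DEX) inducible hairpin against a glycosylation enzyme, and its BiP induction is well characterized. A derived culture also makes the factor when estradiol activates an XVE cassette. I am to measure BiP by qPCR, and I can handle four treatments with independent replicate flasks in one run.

A transcript level measured after chemical induction reflects both the induced protein and the chemical. In Arabidopsis, estradiol can reduce unfolded protein response markers triggered by the metabolite MEcPP, even with no XVE present and with silencing and MEcPP unaltered. The evidence is slight and may not apply to tomato or this stress. If it does apply, estradiol could pull BiP down while my factor pushes it up, and testing only the derived culture would hide a real enhancement.

So my priority is the original culture with both inducers. Since its DEX response is known, I can surrender the unstressed flasks to make room.

First, I will settle on the smallest dose and briefest estradiol treatment that dependably produce the factor. Next, I will treat everything with DEX on one schedule. The original culture gets estradiol's solvent (1) or estradiol (2), and the derived culture gets solvent (3) or estradiol (4), at matched doses. An empty-vector culture carrying the hairpin could replace the original and would also cover XVE activation.

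At harvest, I will verify that the factor appeared and that knockdown is similar throughout. Each flask yields y = Ct(reference) − Ct(BiP), which I will average by treatment. The difference y2 − y1 measures estradiol's action in log2 units, and (y4 − y3) − (y2 − y1) measures the factor's. I will report the latter with its confidence interval, testing it as the genotype × estradiol interaction in a two-way ANOVA. A positive interaction can reveal enhancement even when treatments 3 and 4 look alike.

Finally, I will check treatment 1 against 3 for leakiness or insertion effects. Should estradiol leave almost no response, or should I need long exposures, I will move to independent constitutive lines compared with the original. This run cannot show induction over baseline or the factor's action without stress, so solvent-only and estradiol-only flasks come next.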